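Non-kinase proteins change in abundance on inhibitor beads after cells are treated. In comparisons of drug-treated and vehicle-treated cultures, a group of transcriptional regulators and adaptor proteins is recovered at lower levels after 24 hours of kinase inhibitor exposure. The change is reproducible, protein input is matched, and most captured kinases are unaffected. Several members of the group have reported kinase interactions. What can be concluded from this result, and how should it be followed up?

The result shows that treatment reduces recovery of these proteins, but not that they bind the drug. The likeliest explanation is that their cellular abundance has fallen, since 24 hours allows changes in transcription, degradation and cell cycle distribution. Matching total protein does not control for this.

Alternatively, they may be passengers on a captured kinase, with treatment either disrupting the interaction or blocking that kinase's capture. Check whether their reported partners are among the few kinases that did fall. A reported interaction does not establish indirect capture, however. If the group includes BRD2, BRD3 and BRD4, treat them as putative direct bead binders even when BRD4's partner CDK9 is present, because kinase inhibitors can occupy their bromodomains. Direct competition by residual drug is a less likely cause of the decrease.

First, measure the proteins in the input lysates by blot or MS. A matching decrease explains the bead result, and should be followed with qPCR and a short proteasome inhibitor treatment. Include a whole-cell SDS extract, because regulators that move onto chromatin can disappear from a mild lysate.

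Next, compare 1, 6 and 24 hours of treatment with drug added directly to untreated lysate, using at least three replicates. Loss in lysate indicates binding to the protein or its complex. Early loss only in cells suggests altered signaling or complex assembly, while late loss suggests adaptation.

If input levels are stable, test the suspected partner by co-immunoprecipitation and by repeating the pulldown after its knockdown. For BRD2, BRD3 and BRD4, check whether the BET inhibitor JQ1 displaces them while CDK9 stays bound. A structurally unrelated inhibitor of the same kinase will help establish whether the effect is on target.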